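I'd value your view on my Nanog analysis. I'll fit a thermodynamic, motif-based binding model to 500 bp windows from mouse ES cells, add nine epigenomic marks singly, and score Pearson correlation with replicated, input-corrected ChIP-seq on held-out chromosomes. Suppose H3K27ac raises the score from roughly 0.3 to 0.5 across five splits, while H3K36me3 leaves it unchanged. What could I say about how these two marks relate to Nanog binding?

The obvious reading is that H3K27ac carries information about Nanog occupancy beyond what your motif model captures, while H3K36me3 adds none. That makes biological sense, since Nanog occupies active enhancers, where H3K27ac is high, whereas H3K36me3 mostly covers transcribed gene bodies.

What could undo that? Pearson correlation responds strongly to extreme values, so I wonder about a few enormous peaks driving the gain. But going from 0.3 to 0.5 takes variance explained from about 9% to 25%, and it recurs across five splits on held-out chromosomes. A handful of freak windows should make the gain come and go with the chromosomes tested. Strong peaks contributing throughout the genome are part of the binding you want to predict.

Then there's window size. A 500 bp window covers a binding site and roughly its neighbouring nucleosomes. Widening it would capture more flanking acetylation and might shift the scores, but H3K36me3 domains run for kilobases and are already sampled at this scale. Both marks face the same windows and metric, and I can't see a reasonable change to either reversing so large a gap.

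So the straightforward reading holds. H3K27ac substantially improves prediction of Nanog binding over sequence alone, and H3K36me3 gives no improvement in this model. Assuming its fitted effect is positive, you can describe H3K27ac as a predictive association: among windows with comparable motifs, the more acetylated ones tend to bind more Nanog.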